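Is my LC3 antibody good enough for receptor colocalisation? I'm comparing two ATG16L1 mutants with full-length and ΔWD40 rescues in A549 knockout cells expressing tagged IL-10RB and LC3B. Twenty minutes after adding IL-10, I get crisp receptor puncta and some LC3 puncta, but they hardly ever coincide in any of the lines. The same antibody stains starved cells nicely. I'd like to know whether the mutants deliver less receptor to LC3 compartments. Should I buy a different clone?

Keep the antibody and pretreat with bafilomycin A1. Sparse overlap is expected with IL-10 alone, probably because the receptor moves on or is degraded soon after arriving. Brighter staining cannot lengthen that visit.

You may hear that bafilomycin kills anything WD40-dependent. It does inhibit V-ATPase-driven lipidation, but here it makes the full-length versus ΔWD40 difference visible.

Start all four lines on 75–100 nM in complete medium for one to two hours. Leave it in for any surface labelling on ice and for 30 warm minutes with about 50 ng/ml IL-10. Stain after five minutes in 100% methanol at −20°C.

Measure the LC3-positive share of receptor puncta per cell, listing total puncta separately because ΔWD40 makes fewer. Autophagosomes pile up too, so include drug without cytokine and slide one channel sideways to estimate coincidence.

These timings aren't well established, so use the least exposure that clearly resolves your two rescues. Then compute (mutant − ΔWD40)/(full-length − ΔWD40). If the rescues look alike, don't rank the mutants.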